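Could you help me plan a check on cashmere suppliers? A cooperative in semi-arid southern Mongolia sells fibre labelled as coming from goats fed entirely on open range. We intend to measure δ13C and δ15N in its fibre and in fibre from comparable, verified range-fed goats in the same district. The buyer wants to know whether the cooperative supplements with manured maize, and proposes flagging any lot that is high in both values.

That rule could flag honest herders whose goats eat more weeds. Across the border in semi-arid northern China, wild annual C4 herbs exceed biennial and perennial C3 herbs by about 2‰ in leaf δ15N. Allow for this in your district, using a local figure, since findings differ among labs.

1. At several unmanured sites, collect the main C3 and C4 forage species where they grow together. Measure both isotopes and nitrogen concentration.

2. Calculate D, the C4-minus-C3 difference in δ15N, weighting each species by its likely share of dietary nitrogen.

3. Estimate each herd's C4 fraction, f, from fibre δ13C, allowing for the diet-to-fibre shift. With forage nitrogen concentrations N4 and N3, convert it to q = fN4 / (fN4 + (1 − f)N3).

4. Calculate the cooperative-minus-reference δ15N difference and subtract D × (q_cooperative − q_reference). Include uncertainty in D, diets and herd means.

If the remainder cannot be told from zero, range plants are enough to explain the values, so leave the lot unflagged. If it is clearly positive, request feed records and inspect the pasture for dung enrichment.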